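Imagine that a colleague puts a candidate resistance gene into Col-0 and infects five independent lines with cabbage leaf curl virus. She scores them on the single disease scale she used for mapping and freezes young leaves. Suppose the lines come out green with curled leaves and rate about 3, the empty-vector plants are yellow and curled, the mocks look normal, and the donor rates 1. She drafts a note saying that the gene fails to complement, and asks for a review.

The note is premature. Curling alone earns a 3 on that scale, so the rating obscures how much less these lines yellow. A working transgene can also leave plants visibly sicker than the donor. She should rescore yellowing and curling individually from 1 to 5 and compare each with the infected empty-vector plants by Mann–Whitney test. She should then measure viral DNA in the frozen leaves. Reduced yellowing with unchanged load would suggest tolerance. If independent lines show both reduced yellowing and less virus, she should report that the gene confers partial resistance.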